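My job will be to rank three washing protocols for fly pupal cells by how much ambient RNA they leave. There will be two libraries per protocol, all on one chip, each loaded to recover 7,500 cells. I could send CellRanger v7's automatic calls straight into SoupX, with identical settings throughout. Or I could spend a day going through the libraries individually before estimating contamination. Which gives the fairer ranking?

Identical settings sound fair, but an adaptive cutoff can admit a different population from each sample. Wherever it lets in a crowd of near-blanks, the apparent share of background can rise without the real specimens being any dirtier.

For me, the near-blanks would be barcodes with very few UMIs, and the share of background is the very result I am ranking. CellRanger v7 can call thousands too many in some libraries, and SoupX's estimate can then be several times too high, probably because empty droplets look like totally contaminated cells. The best wash might come last.

So I'll take the day. I will compare each library's calls with 7,500 and draw its log UMI histogram. Where I find both an excess and a separate low peak, I'll rerun with `--force-cells=9000`. I want that peak reduced but still showing, and will raise the cap if it goes altogether. Then I'll cut at each library's own trough, keeping lower barcodes only if they have distinctive markers. After reclustering, I'll run SoupX with the full raw matrices, and rank the washes only on estimates that hold steady at neighbouring caps.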